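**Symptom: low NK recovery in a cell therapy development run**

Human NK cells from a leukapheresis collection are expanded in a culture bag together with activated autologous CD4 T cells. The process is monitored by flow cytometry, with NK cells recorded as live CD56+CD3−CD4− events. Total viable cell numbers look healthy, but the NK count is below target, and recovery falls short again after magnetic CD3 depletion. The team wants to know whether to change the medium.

**Likely cause:** NK cells in contact with activated T cells can acquire CD3 and stain weakly for CD4. The assay then scores them as T cells, and the magnet may remove them too.

**Action:** Recount before changing the medium.

1. Take a sample before depletion, disperse it with EDTA and pipetting, and gate live singlets tightly.
2. Select CD56+ cells that express NKp46 or CD16.
3. Keep those negative or dim for CD3 and CD4. Reject events as bright as the T cells in that bag, and do not set the cutoff from an NK-only control.
4. Calculate the missed fraction for each donor as 1 − (strict count/inclusive count).
5. Examine the magnet-retained fraction with the same gate.

**Confirmation:** Evidence is limited, and neither this marker-based gate nor the loss on the magnet is established for your process. Run a small parallel culture with NK cells labelled with CFSE before mixing. Labelled single cells with dim CD3 support the diagnosis. If they show no shift, keep the conventional gate and investigate growth conditions.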